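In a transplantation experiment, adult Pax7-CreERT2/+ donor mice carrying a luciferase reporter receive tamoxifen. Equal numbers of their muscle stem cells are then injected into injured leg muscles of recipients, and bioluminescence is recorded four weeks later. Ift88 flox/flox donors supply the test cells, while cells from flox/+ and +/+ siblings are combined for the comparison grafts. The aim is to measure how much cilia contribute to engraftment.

Light output roughly sums the contributions of the injected cells. Suppose a wild-type graft gives signal W and a knockout graft gives W − D. Stem cells that lose one Ift88 allele can be less often ciliated and regenerate muscle less well, so let their graft give W − hD.

If a fraction p of comparison cells is heterozygous, the expected signal is (1 − p)W + p(W − hD) = W − phD. Subtracting the knockout signal leaves D(1 − ph). With equal parts of each genotype and a hypothetical h of 0.6, 30% of the effect vanishes, and imaging cannot separate the mixed cells afterward.

Therefore, keep each donor's cells separate and use only Cre-positive, tamoxifen-treated +/+ donors as controls. Average recipients within each donor, and plan about 16(SD/D)² donors per genotype from pilot values.

Evidence for the heterozygote deficit is limited, and its size in grafts is uncertain. To measure it, transplant heterozygous cells as a third arm with mean signal H, and calculate h = (W − H)/D.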